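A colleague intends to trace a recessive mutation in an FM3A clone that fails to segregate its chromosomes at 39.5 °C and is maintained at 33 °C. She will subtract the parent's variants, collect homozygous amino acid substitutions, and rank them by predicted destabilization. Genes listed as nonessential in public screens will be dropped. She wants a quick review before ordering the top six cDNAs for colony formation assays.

Put the homozygous truncations back, and remove the essentiality filter. Either exclusion could cost you the causal gene. In this very line, having no DIAPH3 causes multinucleation at 39 °C, with no comparable rise at 37 °C. A ranking of destabilized substitutions would never find that allele.

Choose your six by involvement in cell division generally, because defects in one gene can surface at different stages. Nobody has shown that this beats other rankings, but it can make the list manageable.

Run each wild-type cDNA beside empty vector at both temperatures, and demote any that is expressed without rescuing. Should a truncated gene come through, blot both lines at 33 °C with an antibody recognizing the region before the truncation. No protein points toward a null, whereas a fragment leaves heat lability open. Then disrupt the gene in the parent at 33 °C. Heat sensitivity corrected by cDNA establishes that loss is enough. Failing that, pursue the fragment or other mutations.

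Rebuild the candidate list before placing the order.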